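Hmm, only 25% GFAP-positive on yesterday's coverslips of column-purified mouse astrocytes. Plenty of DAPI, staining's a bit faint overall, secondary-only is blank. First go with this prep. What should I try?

I'd stain for another astrocyte marker before changing the prep. Many healthy mouse astrocytes, especially cortical ones, have little detectable GFAP soon after isolation, so 25% positive needn't mean 25% pure.

- To check identity, co-stain a spare coverslip for SOX9 with ALDH1L1 or GLAST. Nuclear SOX9 is particularly easy to count against DAPI.
- The faint signal could also be technical. Fix in 4% PFA for 10 to 15 minutes, permeabilise with 0.1 to 0.2% Triton, and try the primary overnight at 4°C at your current and double concentration. Include a brain section or established astrocyte culture, since the blank secondary control only excludes background.
- If many cells lack all astrocyte markers, look for contaminants with SOX10 and IBA1. Oligodendrocyte lineage cells can come through ACSA-2 selection from juvenile mice and call for anti-O4 bead depletion beforehand, while mixed contaminants call for a second column and a lighter load.
- Small, bright or fragmented nuclei suggest dead cells. Exclude them from your count and try gentler trituration.

If most cells are SOX9-positive, carry on with the prep. If the positive control is faint too, replace the antibody or check the imaging settings. Next time, save a little of the input and eluate for flow cytometry, which gives you purity on the day.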